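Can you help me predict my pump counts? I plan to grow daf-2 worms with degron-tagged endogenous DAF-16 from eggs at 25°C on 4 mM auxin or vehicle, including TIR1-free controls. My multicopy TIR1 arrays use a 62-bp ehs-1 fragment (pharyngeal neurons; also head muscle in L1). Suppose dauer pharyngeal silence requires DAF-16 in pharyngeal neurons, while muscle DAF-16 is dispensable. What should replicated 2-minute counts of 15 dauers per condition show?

Auxin should deplete DAF-16 in pharyngeal neurons while sparing most other tissues, so your daf-2 worms should still form dauers at 25°C. The promoter could also cause depletion in L1 head muscle, but that would confound the counts only if muscle DAF-16 helped silence the pharynx, and under your premise it does not. Without both TIR1 and auxin, neuronal DAF-16 should remain functional.

Expect zero or only occasional pumps per 2 minutes in TIR1 dauers on vehicle and in TIR1-free dauers on either treatment. TIR1 dauers on auxin should pump clearly more in each replicate, probably with considerable variation among animals, although the exact rate cannot be predicted.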